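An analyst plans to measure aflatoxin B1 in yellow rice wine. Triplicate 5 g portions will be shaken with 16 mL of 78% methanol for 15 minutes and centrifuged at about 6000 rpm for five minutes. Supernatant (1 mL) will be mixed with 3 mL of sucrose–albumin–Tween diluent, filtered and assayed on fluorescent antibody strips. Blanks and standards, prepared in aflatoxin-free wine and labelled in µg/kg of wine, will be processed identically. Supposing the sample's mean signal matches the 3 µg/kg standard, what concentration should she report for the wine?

Let's follow the toxin through the tubes. At 3 µg/kg, a 5 g portion contains 15 ng. Adding 16 mL of extractant gives roughly 21 mL at about 60% methanol, and the fourfold dilution leaves roughly 0.18 ng/mL in 15% methanol. A standard labelled 3 µg/kg takes exactly the same route, so its label already accounts for those dilutions.

Now we ask whether the spin could bias things. Besides dissolving aflatoxin, methanol precipitates some protein and polysaccharide, and the centrifuge removes them. Aflatoxin B1 is a small molecule that stays dissolved in this mixture and cannot sediment at these speeds. To lose even a tenth through trapped liquid, we would need a pellet holding about 2 mL, and even that would leave the concentration in our 1 mL aliquot unchanged. A slightly weaker spin might leave more fine particles, but filtration follows, and the standards receive the same spin. We can set that aside.

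What else do the remaining materials do? The filter can adsorb some toxin, albumin can bind some, and residual methanol can weaken antibody binding, while sucrose and Tween affect flow along the strip. These effects could matter against standards made in clean buffer. Here, however, the standards are in wine and meet the same solvent, diluent and filter, so only a difference between sample and standard would bias the result. Because wine is a liquid, native and spiked toxin should also extract much alike, and nothing given suggests an important mismatch.

She should report 3 µg/kg of aflatoxin B1 in the wine. We apply no further dilution or recovery factor, because the identically processed standards already include both.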